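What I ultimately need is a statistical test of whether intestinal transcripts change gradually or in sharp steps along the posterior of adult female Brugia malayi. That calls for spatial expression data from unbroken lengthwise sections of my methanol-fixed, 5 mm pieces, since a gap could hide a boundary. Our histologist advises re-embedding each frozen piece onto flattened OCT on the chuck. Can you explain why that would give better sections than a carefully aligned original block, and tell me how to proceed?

Orientation is the likely reason, though the mechanism is unsettled. Aligning a block sets the angle of its face, while the worm inside keeps whatever slope it froze at. Your specimen is only about 150 µm across, so a tilt of two degrees over 5 mm shifts one end by more than its width. A flat bed should reduce that slope. Alternatively, fresh OCT and refreezing might hold the tissue better as the blade passes.

The advice holds either way. Re-embedding makes intact longitudinal sections of these fixed worms easier to obtain, which is a working observation from the bench with no yield figures behind it. RNA integrity remains about the same. Spatial expression profiles are similar too, judging from very few animals.

For your boundary test, flatten a layer of OCT on the chuck, set the frozen piece on it, cover it and freeze it. Cut at 8 µm and keep neighboring sections' OCT from overlapping on the slide. Prepare every animal this way, and fit your gradual and stepwise models to the full-length sections.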